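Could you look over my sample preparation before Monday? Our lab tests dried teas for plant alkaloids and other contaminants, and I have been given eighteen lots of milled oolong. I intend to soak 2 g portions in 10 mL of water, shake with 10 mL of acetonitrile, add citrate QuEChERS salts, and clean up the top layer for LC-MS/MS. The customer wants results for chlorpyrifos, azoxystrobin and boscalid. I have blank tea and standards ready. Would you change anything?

All three of your targets are uncharged at the citrate buffer's pH of about 5 to 5.5. Soaking becomes a concern with bases such as atropine and scopolamine, which are protonated at that pH and probably stay behind in the discarded water. For those, you would begin with acetonitrile alone and about 30 minutes of shaking.

Your pesticides move readily into acetonitrile, and water helps by swelling the leaf so that solvent reaches the residues. Keep the soak, extract and salt out as planned, and include your routine blank and recovery spike.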